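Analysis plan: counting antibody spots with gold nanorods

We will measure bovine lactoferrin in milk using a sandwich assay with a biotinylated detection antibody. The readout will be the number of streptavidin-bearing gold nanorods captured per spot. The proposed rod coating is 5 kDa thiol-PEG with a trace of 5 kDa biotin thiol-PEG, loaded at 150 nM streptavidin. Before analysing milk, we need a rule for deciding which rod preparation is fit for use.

Preparations will be selected by target capture. On gold spheres of 25 nm radius, sparse biotin in an all-5 kDa coat gives roughly tenfold slower binding than it does with shorter background PEG, even after loading with a hundredfold streptavidin excess. Size distributions do not distinguish those batches. The effect is established for those spheres, and we will test our rods for it as follows.

1. We will prepare the proposed coating and a second with 3 kDa background PEG, retaining the 5 kDa tether and the same biotin fraction.

2. Each will be divided and loaded for equal times at 150 nM and 1.7 μM streptavidin. Rods will be added slowly to stirred protein to limit cross-linking.

3. All four preparations will be washed and adjusted to equal particle counts.

4. We will count capture over a fixed period on surfaces bearing the biotinylated antibody. Conditions will keep capture well below the diffusion-limited rate, so that transport does not conceal differences in activity.

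5. Counts on a matching surface whose biotin has been blocked will be subtracted. Net capture rate will equal that difference divided by area and time.

A several-fold gain from either shorter PEG or additional protein will be reported as underperformance of the original preparation, without assigning a mechanism. We will adopt the change that helps, preferring shorter PEG if both do, since it consumes much less protein. If all four bind strongly and similarly, we will retain the original protocol. If all bind weakly, we will troubleshoot both coating and assay.

Because milk is rich in protein, any shorter coating will also be checked for fouling. If we select equal lengths with micromolar loading, biotin-free rods will receive identical treatment. Similar activity in those rods would point to nonspecific streptavidin adsorption, in which case we will replace the coating.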